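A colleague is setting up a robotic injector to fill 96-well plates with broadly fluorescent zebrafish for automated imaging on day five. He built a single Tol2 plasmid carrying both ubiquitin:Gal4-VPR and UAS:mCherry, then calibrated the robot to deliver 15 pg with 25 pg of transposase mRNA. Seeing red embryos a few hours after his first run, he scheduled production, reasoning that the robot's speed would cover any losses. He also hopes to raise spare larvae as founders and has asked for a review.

The driver needs replacing before production. With ubiquitous expression sustained by Tol2, Gal4-VPR at around this dose can be expected to kill essentially all embryos by day five. Most tolerate QF-VPR, despite similar early reporter activation. The shared VPR domain implicates Gal4's DNA-binding domain, so a milder activation domain may not help. Faster injection cannot make up for a yield near zero.

1. Rebuild the plasmid with QF-VPR and QUAS:mCherry. If Gal4 is essential, test much lower doses or an inducible or tissue-specific promoter. No safe ubiquitous dose is established, and mRNA suits only early readouts. When comparing drivers, change both groups alike.

2. Have the robot deliver 1, 3, 7.5 and 15 pg to about 100 embryos per condition across three clutches. Keep the transposase in, because brief, sparse expression without it can make a toxic driver look harmless. Record normal, deformed and dead larvae through day five. The evidence for the ranking is narrow, so let this pilot set the local dose.

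3. Run transposase alone and a frameshifted driver with transposase. If both are harmless, losses with the intact driver come from its protein.

4. Divide the larvae required by the fraction of injected embryos that finish healthy and red, then add a margin. If that fraction were 0.4, one plate would take 240 injections, or about 290 with spares. If it is near zero, redesign, because the rare survivors probably express little driver.

5. Build founders with an inducible or tissue-specific promoter. Even QF-VPR is toxic at high doses, and ubiquitous lines can be hard to recover and weak. For broad expression, use a heat-shock promoter, starting with one-hour shocks at 37°C from day two.

6. Confirm that survivors and their offspring are bright enough for the imaging assay, since survival alone does not show that the driver works.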